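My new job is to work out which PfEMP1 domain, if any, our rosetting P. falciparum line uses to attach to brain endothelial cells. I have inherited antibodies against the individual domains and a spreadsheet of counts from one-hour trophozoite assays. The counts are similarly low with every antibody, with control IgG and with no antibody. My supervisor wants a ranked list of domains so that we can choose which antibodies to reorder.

I should first establish binding by coculturing unpurified rings overnight and washing by gravity, and only then rank the antibodies. The untreated wells currently offer almost nothing to inhibit. Rosettes probably kept the trophozoites off the endothelium, and purification would merely exchange rosettes for aggregates of infected cells. Rings can land before they display PfEMP1.

At least 48 hours beforehand, I will seed fibronectin-coated eight-well slides to exceed 70% confluence. I need rosetting of 60% or more, scored in the previous cycle. Each well gets 500 µL of synchronized rings at 5% parasitemia and 1% hematocrit in endothelial medium with no heparin. They stay overnight at 37°C under 5% CO₂, with pilot smears telling me when healthy pigmented trophozoites have developed.

Their hold will be weak, and cells lost to rinsing could look like inhibition. I will therefore detach the chambers and leave each slide inverted on supports in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes. Next come an hour in 2% glutaraldehyde and Giemsa staining, after which I should not expect intact rosettes. I will divide total bound infected cells by total mm² over at least ten positions chosen beforehand, adding more if clustering makes the estimate unsteady.

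Experience elsewhere is mixed, so I must check that this helps our line. I will compare both starting stages, including binding and nonbinding nonrosetting controls, all washed alike. Immunostaining for the rosetting variant will show whether I am mapping the right protein.

Overnight antibody exposure may distinguish domains poorly. I will therefore also add each antibody after adhesion is established and measure reversal within an hour against control IgG. That will guide the order, although the ranking will describe static binding and cannot establish what happens in vessels.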